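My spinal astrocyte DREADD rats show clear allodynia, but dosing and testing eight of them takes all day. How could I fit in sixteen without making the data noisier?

I'd run two staggered batches of eight and test only at baseline and the peak time you already know. Waiting and repeated time points usually consume most of the day, and a clear effect doesn't need a full time course in every rat.

Habituate them to the chambers on two or three earlier days. On test day, let the first batch settle for 20 to 30 minutes and take baselines. Inject one rat every five minutes, then test in the same order and at the same spacing, so each has an identical delay after CNO. With a peak at 60 minutes, a batch takes roughly three hours including acclimation. A second set of chambers lets the next batch settle while you finish.

The simplified up-down method uses five filament presentations per paw and keeps those slots predictable, though you should use it throughout the study. Have a colleague prepare coded syringes from that week's weights, but keep one tester, since changing hands often adds noise. Balance treatments across batches so time of day can't masquerade as an effect, and leave a spare slot for a rat that won't stop grooming.

If you need the full time course, test eight per day on consecutive days at the same hour, with all groups represented each day. That is better than shortening acclimation.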